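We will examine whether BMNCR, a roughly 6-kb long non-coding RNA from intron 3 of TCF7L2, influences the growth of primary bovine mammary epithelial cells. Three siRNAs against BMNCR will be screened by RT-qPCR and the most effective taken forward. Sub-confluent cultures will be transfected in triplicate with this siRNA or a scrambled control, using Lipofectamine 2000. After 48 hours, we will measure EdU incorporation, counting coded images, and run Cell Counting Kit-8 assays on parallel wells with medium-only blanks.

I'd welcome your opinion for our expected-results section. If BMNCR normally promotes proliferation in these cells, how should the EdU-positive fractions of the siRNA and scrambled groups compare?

EdU marks cells synthesising DNA during the pulse, so anything that slows entry into S phase can lower the positive fraction. If BMNCR had no role, the groups should look alike, since both experience Lipofectamine stress, unless the siRNA affected another transcript.

The obvious candidate is the host gene, TCF7L2, which itself regulates proliferation. However, siRNAs act mainly on cytoplasmic RNA, and mature TCF7L2 mRNA lacks intron 3. A misleading result would require substantial interference with the short-lived nuclear precursor or its transcription, which is unlikely. Measuring spliced TCF7L2 in the screening samples would readily check this. Conversely, a largely nuclear BMNCR pool could resist knockdown and hide a real effect, but the RT-qPCR screen would reveal that beforehand.

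If BMNCR promotes proliferation, the siRNA group should therefore have a lower EdU-positive fraction than the scrambled group at 48 hours, with the size of the decrease depending partly on knockdown efficiency. The blank-corrected CCK-8 signal should also be lower, although perhaps less markedly, because differences in cell number take time to accumulate.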